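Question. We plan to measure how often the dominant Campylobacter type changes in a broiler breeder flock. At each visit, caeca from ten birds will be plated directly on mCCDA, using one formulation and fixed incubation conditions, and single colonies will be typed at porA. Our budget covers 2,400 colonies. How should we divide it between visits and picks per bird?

Model answer. Drifting culture methods often spoil a time series, but these are held constant. However, every allocation assumes that the items eligible for counting resemble those left out. If eligibility differs by kind, replication only makes a wrong figure more precise. Inpatient records, however numerous, understate heart attack mortality where emergency department deaths are billed as outpatient visits.

Here eligibility means growing as a pickable colony. Why some types are under-picked is unproven, but a readily picked one could appear to persist in first place while others overtake it.

No division of picks will do. Dozens can agree on a type that supplies only about a fifth of direct reads, while missing abundant types on the same plate. Move the budget to deep porA amplicon sequencing. At every visit, freeze part of each mixed sample, plate another part, take a few isolates and sweep up all growth. Sequence sample and sweep, confirm that rarefaction curves plateau, and subsample to equal depth. Follow dominance in the direct reads and culturability in the sweeps, scheduling as many visits as that paired analysis allows.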